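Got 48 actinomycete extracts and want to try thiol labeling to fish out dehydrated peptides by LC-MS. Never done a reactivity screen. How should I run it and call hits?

Run each extract with and without DTT and look for paired mass shifts.

- Start with 50 µL at 1 to 5 mg/mL in 1:1 methanol and 100 mM ammonium bicarbonate, pH 8.5, with 50 mM fresh DTT. Leave overnight at room temperature, acidify, spin and inject.
- First confirm labeling of nisin spiked into one extract, warming to 37 °C if it's sluggish. Include a medium blank.
- Call a hit when the parent falls and new peaks appear at multiples of +154.012 Da (77.006 in m/z for 2+), only with DTT.

Prioritize masses above 1 kDa with multiple additions, then repeat and confirm by MS/MS, since quinones and enones also react. A +2 Da shift suggests disulfide reduction, and fully cyclized peptides may be missed.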